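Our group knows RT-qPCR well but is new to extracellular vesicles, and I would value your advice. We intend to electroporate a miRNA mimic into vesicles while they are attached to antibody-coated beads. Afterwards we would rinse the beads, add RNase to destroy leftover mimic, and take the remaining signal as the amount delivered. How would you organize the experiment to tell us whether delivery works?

I would add a blocking step and an unpulsed control. Coated beads bind mimic themselves, and a portion outlasts rinsing and RNase, inflating apparent cargo while obscuring the effect of the pulse. This is established for double-stranded mimic and HEK-293 vesicles on anti-CD81 polystyrene beads, so allow for it with yours.

1. Before introducing mimic, incubate the vesicle-bearing beads for 5 minutes at room temperature with 25 µg/mL poly(A) carrier RNA in electroporation buffer. This reduces background that extra rinses do little to shift.
2. Bring mimic to 10 ng/µL and electroporate, reserving an unpulsed aliquot for otherwise identical handling.
3. Chill on ice in 5 mM EDTA for 45 minutes.
4. Wash once in TE containing 200 µg/mL RNase A, then rotate in fresh solution for 20 minutes at room temperature.
5. For the sharpest contrast, store all aliquots in that solution at −20 °C for three days.

If your materials differ from those above, include an unblocked, unpulsed aliquot. Expect it to read higher than its blocked counterpart, and keep the poly(A) if it does. Report delivery as the mimic-to-U6 ratio after pulsing divided by that of the blocked, unpulsed aliquot.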